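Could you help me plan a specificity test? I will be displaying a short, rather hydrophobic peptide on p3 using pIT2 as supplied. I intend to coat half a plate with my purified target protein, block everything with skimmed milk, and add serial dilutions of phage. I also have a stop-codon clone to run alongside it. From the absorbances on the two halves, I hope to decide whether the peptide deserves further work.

What catches my eye is the pairing of a hydrophobic peptide with pIT2 as supplied, which puts a 27-residue His/myc linker between it and p3. In that arrangement, a selective peptide can bind substantially to milk-blocked wells with no target in them. Simply comparing the halves of your plate could make you throw away a real ligand.

I would proceed in this order.

1. Run your planned plate, matching the two phage preparations for virion number. If the peptide binds target with little signal on milk, keep the vector and carry on.
2. If the stop-codon phage give equally high background, sort out blocking, washing, phage dose and detection first.
3. If only the peptide phage stick, reclone before you reject the peptide or base a library on it. This is the step that matters most. Use inverse PCR to delete the tagged linker, leaving the peptide unchanged and exactly three alanines before p3, and sequence the junction. A low stop-codon signal does not excuse you from this, because that clone displays no linker.
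4. Prepare fresh phage and detect them with an anti-phage antibody. The new construct has neither tag.
5. Titrate old and new constructs at equal virion numbers on target and milk-only wells, with non-displaying phage for each vector. The short spacer is known to lower background and preserve binding for one aromatic nine-residue peptide against human IgG, and this comparison tells you whether yours benefits too.
6. If background remains, examine the blocker, the plastic and the peptide itself. If target binding disappears, check display and then try a tag-free spacer of intermediate length.

Drop the peptide if it binds milk as well as it binds target both on three alanines and as a synthetic peptide. If shortening lowers background and makes the target wells stand out better across dilutions, continue with the short spacer, even if both signals have fallen.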